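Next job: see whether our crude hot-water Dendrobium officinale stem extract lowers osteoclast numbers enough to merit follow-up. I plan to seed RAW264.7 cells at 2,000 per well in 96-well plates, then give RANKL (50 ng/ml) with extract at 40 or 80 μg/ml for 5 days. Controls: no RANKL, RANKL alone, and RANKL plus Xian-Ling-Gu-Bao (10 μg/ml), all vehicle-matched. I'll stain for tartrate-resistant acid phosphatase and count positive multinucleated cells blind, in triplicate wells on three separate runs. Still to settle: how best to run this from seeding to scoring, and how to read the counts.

Matching vehicle cancels the solvent, so I ask what else separates my extract wells from RANKL alone. The first possibility is cell number. Fusion depends on density, so slower growth or toxicity could lower counts without specifically blocking differentiation. These doses are modest for a polysaccharide-rich water extract, and I doubt they will kill many cells or appreciably change osmolarity or pH. Still, a loss of roughly a quarter of the cells could matter, so I would measure it.

The second is macrophage activation by plant polysaccharides or accompanying endotoxin, which the vehicle lacks. Either can alter osteoclast formation in RAW264.7 cells. Endotoxin at around a nanogram per millilitre could matter and is possible in a crude preparation, though nothing here indicates contamination. That bears on which ingredient is responsible, while the count still tells me whether this extract has an effect. I would check the stock before investing in a hit.

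I would run the screen as planned, using low-passage cells in alpha-MEM with 10% serum from one lot, filling edge wells with buffer and allowing overnight attachment. I would add RANKL and sterile-filtered extract together and renew everything every two days. I would inspect daily from day three, because mature osteoclasts can die quickly and make the controls look falsely low. On day five I would fix, stain and count TRAP-positive cells with at least three nuclei across whole wells, noting their size and checking total nuclei and viability alongside.

I would express each run's mean relative to its RANKL-only control, requiring almost no osteoclasts without RANKL and plenty with it. Xian-Ling-Gu-Bao is a useful comparator, but cannot calibrate potency. A reduction of roughly 30% or more in all three runs, preferably greater at 80 μg/ml and with cell numbers preserved, would merit follow-up with endotoxin testing, primary marrow cells and a resorption assay.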